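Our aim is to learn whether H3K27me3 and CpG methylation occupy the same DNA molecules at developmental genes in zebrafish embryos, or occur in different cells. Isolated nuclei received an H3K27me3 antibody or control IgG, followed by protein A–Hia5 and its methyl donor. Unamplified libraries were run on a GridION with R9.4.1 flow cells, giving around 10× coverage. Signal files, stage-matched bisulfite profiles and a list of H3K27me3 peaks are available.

The central decision is to obtain CpG states from a hidden Markov model caller. Hia5 leaves 6mA wherever the histone mark lies, and this changes the current at adjacent CpGs. Megalodon's all-context model, although it reports both modifications, loses much of its ability to distinguish CpG states when they coincide. It could therefore distort the overlap we want to measure. Both nanoHiMe and Nanopolish withstand the interference, the latter without any model of 6mA.

We will first produce standard high-accuracy Guppy basecalls and map them to the zebrafish genome with minimap2. Next, nanoHiMe will score each CpG, or cluster of close CpGs, as ln[P(signal | methylated) / P(signal | unmethylated)]. Scores reaching 1.5 mean methylated, scores at or below −1.5 mean unmethylated, and anything between will be omitted from fractions.

A separate nanoHiMe analysis will score 6mA across approximately 50-bp windows. It cannot place single adenines, and narrowing the windows would sacrifice accuracy. Megalodon's adenine probabilities, averaged per window, are an acceptable fallback for this mark only. We will try a range of nanoHiMe thresholds, beginning strictly at 32, and choose one that keeps useful sensitivity while the share of positive windows in peaks remains well above that of IgG. Linking the two outputs by read name and coordinate will then show the CpG state of each marked segment.

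For validation, we will compute correlations and mean signed differences against bisulfite, once within labelled domains and once elsewhere, because a pooled figure can mask trouble where labelling is dense. Our modest depth makes a genome-wide correlation of about 0.8 a rough guide.

The evidence behind this plan is narrow and does not extend to R10, Dorado, Remora or CpG-specific neural models. Any replacement caller must first retain its CpG accuracy in the presence of 6mA on four amplified controls: untreated, M.SssI only, Hia5 only and doubly treated.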